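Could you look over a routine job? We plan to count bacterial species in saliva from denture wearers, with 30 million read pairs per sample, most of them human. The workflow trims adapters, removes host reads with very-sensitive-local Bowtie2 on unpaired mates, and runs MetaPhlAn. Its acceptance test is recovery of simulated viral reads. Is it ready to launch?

You would be testing a removal step on a stand-in, then trusting it with a different target. A stand-in reveals only its own losses, and says little about real targets hovering at the limit of detection.

Your viruses could pass while scarce oral bacteria vanish from the profiles, making denture wearers seem species-poor. With nasal samples and Sylph, this filter spares simulated viruses yet can reduce richness by about two-thirds. Nobody has settled whether that is real loss or the correction of false calls, and it may not carry over to saliva or MetaPhlAn.

Treat stringency as a possible major influence on your count, and measure it before launching. Filter some real saliva libraries against T2T-CHM13 with both default end-to-end alignment and your settings. Keep complete pairs, run MetaPhlAn identically, and compare counts within each sample. If they diverge, carry both versions through the study.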